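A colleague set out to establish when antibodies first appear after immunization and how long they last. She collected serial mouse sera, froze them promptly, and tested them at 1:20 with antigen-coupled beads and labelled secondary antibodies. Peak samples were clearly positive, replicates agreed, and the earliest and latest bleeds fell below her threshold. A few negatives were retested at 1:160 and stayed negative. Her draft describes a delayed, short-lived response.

The draft's conclusion rests on the weakest samples, which are the ones untreated serum is most likely to misclassify. Its complement remains active and probably obstructs the secondary antibody, reducing readings roughly two- to tenfold. Peak sera can absorb that loss and still score positive. The retest does not settle matters either, because dilution can relieve suppression of abundant IgG while leaving sparse IgM invisible.

**The essential revision is to heat serum at 56°C for 30 minutes before diluting it, and to judge it against negatives heated the same way.** Longer or repeated treatment could harm mouse IgM.

She should first prepare heated and untreated aliquots of early, peak, late and negative bleeds. These belong in one run, in doubling dilutions from 1:20 to 1:160, with IgM and IgG measured separately. Dividing each heated median fluorescence by its untreated partner gives the gain. A gain well above that of negatives points to interference, as does an untreated reading that climbs with dilution.

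Her old threshold cannot be carried over, because heating may raise background. Each isotype, treatment and dilution needs its own, calculated from about 25 negatives as their mean plus three standard deviations. She should then rerun the complete series under whichever condition best resolves weak positives, probably heated serum at 1:20.

I would also want to see antigen-free beads near background and heated readings that decrease at each dilution. Adding guinea pig complement, about 4 units to 240 µL of diluted heated sample, should bring back the suppression. Reheating should reverse this for IgG, although IgM recovery may be partial or absent.

Bleeds that stay negative should be reported as undetected under these conditions. Other laboratories have had mixed results, and complement may not explain every gain, so her own comparison must decide. If heating damages the antibodies or separates them no better, she should leave it out.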